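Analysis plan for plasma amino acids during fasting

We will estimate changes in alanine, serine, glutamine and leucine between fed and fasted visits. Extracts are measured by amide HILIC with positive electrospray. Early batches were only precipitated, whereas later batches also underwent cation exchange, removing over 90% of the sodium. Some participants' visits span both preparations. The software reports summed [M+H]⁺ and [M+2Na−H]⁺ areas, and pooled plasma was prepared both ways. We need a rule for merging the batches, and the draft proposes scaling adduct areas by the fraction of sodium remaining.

Calibrate each preparation separately, and do not scale adduct areas by residual sodium. That correction could have the wrong sign and create an apparent fasting effect. Polar amino acids eluting after sodium can give larger [M+2Na−H]⁺ areas once desalted, probably because suppression had restricted them more than sodium availability. Decreases are expected only for early, less polar analytes such as leucine.

We will locate sodium at m/z 226.95 and record each analyte's relative position. Alanine, serine and glutamine will be treated as likely to increase if they follow it. Because support for this pattern is limited, we will calculate desalted-to-precipitated area ratios in the pool for every ion separately. An increased adduct will not count as failed cleanup.

Concentrations will come from [M+H]⁺ with matching labelled internal standards, since sodium adduct responses can saturate. Each preparation will have eight spiked levels, at least five of which must fall within ±15% of nominal. We will merge concentrations only if the pool agrees between preparations. Otherwise, both visits from affected participants will be reanalysed with one preparation.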